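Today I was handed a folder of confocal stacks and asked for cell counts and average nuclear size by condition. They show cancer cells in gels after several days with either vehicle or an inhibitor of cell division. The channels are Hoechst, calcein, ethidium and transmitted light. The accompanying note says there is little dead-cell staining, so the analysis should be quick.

My first instinct is to segment Hoechst, but that assumes every treated cell still shows one nucleus. A drug that disturbs division could fragment nuclei or leave them undetectable. I would lose affected cells without any error message, then measure the healthier remainder. Sparse ethidium staining doesn't reassure me, since those cells may exclude it.

So I need one row per body. I'll segment calcein without nuclear seeds or a roundness filter, add ethidium-positive dead cells, and flag anything visible only in transmitted light. Inseparable clusters go in a colony table.

Next I'll segment DNA separately, using background and depth-matched vehicle cells for thresholds and inspecting treated cells before choosing a debris cutoff. Each body gets a fragment count and a label of intact, fragmented or undetectable. Undetectable nuclei get missing sizes, because zeros would distort the average.

Per gel, I'll report total cells, the fragmented share and the share without detectable nuclei, right beside nuclear size. I'll verify with blinded hand counts in every condition, and request lamin staining before anyone claims the nuclei are gone.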